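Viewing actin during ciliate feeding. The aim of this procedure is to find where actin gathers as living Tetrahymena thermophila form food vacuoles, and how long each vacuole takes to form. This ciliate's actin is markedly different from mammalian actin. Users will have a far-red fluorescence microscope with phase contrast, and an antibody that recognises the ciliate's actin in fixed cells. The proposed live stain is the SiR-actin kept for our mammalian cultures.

1. Divide one culture among SiR-actin, original FastAct, FastAct_X and solvent alone before committing to a stain. In the living archaeon Ca. Lokiarchaeum ossiferum, FastAct labels actin while the other two scarcely do. That ranking may not carry over, but a similar failure here would hide real actin.
2. Incubate and image all four identically, so that their signals are comparable.
3. Keep only probes whose pattern matches the antibody's, because brightness alone does not show specificity. Among those, prefer the one that disturbs feeding least.
4. If none qualifies, confirm actin with the antibody, then vary dose and time, since darkness does not prove absence.
5. Time vacuole formation in unstained cells by phase contrast. L. ossiferum protrusions grow at roughly half speed in FastAct movies, and any comparable effect here would distort your timings.

A new student might ask, "Does anyone know why such similar dyes behave so differently?" The reason is unsettled. Weak binding and poor entry into the archaeon are both candidates. The comparison reveals a failing probe either way, so run all four samples.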